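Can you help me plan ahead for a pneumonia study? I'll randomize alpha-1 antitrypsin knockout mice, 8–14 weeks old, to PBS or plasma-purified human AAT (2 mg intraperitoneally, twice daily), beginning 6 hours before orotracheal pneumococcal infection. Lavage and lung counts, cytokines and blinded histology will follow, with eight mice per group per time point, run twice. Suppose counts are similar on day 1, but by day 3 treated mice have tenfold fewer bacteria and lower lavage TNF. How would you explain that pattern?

The timing is what I would reason from. Similar counts on day 1 suggest that both groups received comparable inocula and handled them similarly at first. The gap opens as neutrophils accumulate, which is when missing AAT should matter most. Unopposed elastase and related proteases can degrade opsonins such as surfactant proteins A and D, cleave phagocyte receptors and damage the epithelium.

Could oxidants disable the injected AAT? Oxidation of its reactive-site methionine does sharply reduce elastase inhibition, and some will occur near activated neutrophils. To undermine this explanation, though, it would have to inactivate most of the airway pool despite 4 mg of fresh protein daily and increased plasma leakage into inflamed lung. Partial loss seems much likelier, and it would tend to shrink the benefit.

I also wonder whether the lower TNF reflects a direct anti-inflammatory action. That is possible, but tenfold fewer bacteria is ample to explain it, and suppressing TNF alone would not be expected to improve pneumococcal clearance. I would not count it as evidence of a separate mechanism.

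My explanation is that AAT replacement restrains neutrophil proteases and preserves the lung's antibacterial defences, giving better clearance by day 3, with TNF falling largely because the stimulus has fallen. The pattern would establish the treatment benefit, while the protease mechanism would remain the likeliest inference. I would save lavage to measure free elastase activity and intact surfactant proteins, expecting less of the former and more of the latter in treated mice, alongside milder injury on histology.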